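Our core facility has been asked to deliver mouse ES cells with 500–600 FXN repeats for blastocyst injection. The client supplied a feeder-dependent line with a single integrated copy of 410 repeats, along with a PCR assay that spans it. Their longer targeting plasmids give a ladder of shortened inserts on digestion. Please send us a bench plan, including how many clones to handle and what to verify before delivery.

The usual way to lengthen a repeat in place is to nick beside it, since that spares the flanks and works at C9orf72. The flaw is that motifs respond differently, and at FXN you could screen many nicked clones without finding a gain. Use wild-type Cas9. One adjacent double-strand break leaves most FXN tracts at their original size and adds roughly 100–250 repeats in about 3% of clones.

1. Design a guide that cuts unique sequence about 15 bp from the repeat. Downstream cutting can work at FXN, but try each side separately if you can.

2. Combine 120 pmol of wild-type Cas9 protein with 230 pmol of guide RNA, let the complex form, and electroporate two million cells. Omit donor DNA and drug selection. Subclone untreated cells in parallel.

3. Seed onto feeders, transfer to gelatin after two days, and pick on the tenth day after electroporation.

4. Take 200–300 colonies, which should contain a handful of expansions. To be 95% sure of at least one at frequency p, you need ln(0.05)/ln(1−p) colonies. That is about 100 at 3%, rising to 300 at 1%.

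5. Run the client's PCR with parental DNA on every gel, and shortlist clones with larger bands. Never count a missing band as an expansion, because the primer site may have been deleted.

6. Use long reads to establish each candidate's repeat length, purity and mosaicism.

7. Sequence both flanks, where small cut-site indels are likely. Supply cut but unexpanded siblings as controls for those changes. If another round is needed, check the guide site again first.

Tell the client that the yield rests on little evidence and could be anywhere from about 1% to 10%. Outcomes elsewhere have been mixed, and other nick positions remain possible, so measure your own frequency on the first plate and revise the colony count before promising a date.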